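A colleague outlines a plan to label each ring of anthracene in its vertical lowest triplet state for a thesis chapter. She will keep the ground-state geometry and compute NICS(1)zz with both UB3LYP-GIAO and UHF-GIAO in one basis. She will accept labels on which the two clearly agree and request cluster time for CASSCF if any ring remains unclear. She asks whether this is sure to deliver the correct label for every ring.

A borderline ring's NICS label can change with the electronic structure method. In this state of anthracene, UB3LYP runs roughly 10–30 ppm more positive than full π-space CASSCF, even with ⟨S²⟩ near 2. Your plan is the right way to expose that dependence, but it cannot guarantee a single correct label.

Expect the central ring to be antiaromatic throughout. Expect the outer rings to be weakly antiaromatic with UB3LYP, weakly aromatic with UHF and nonaromatic with CASSCF. The disagreement does not identify a winner, since UB3LYP might overstate antiaromaticity or CASSCF, which lacks dynamic correlation, might understate it. Nor should you treat UHF and UB3LYP as error bounds, because they do not always bracket CASSCF.

Go ahead, and report both values for every ring. Treat a near-zero value just as you would opposite signs. For the outer rings, also check isotropic NICS(1) and add state-optimized CASSCF(14,14)-GIAO, using only the orbital contribution to the shielding. It is feasible in Dalton with 6-311G(d), so use that basis throughout. Present CASSCF as a third opinion and call the outer-ring label method-dependent.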